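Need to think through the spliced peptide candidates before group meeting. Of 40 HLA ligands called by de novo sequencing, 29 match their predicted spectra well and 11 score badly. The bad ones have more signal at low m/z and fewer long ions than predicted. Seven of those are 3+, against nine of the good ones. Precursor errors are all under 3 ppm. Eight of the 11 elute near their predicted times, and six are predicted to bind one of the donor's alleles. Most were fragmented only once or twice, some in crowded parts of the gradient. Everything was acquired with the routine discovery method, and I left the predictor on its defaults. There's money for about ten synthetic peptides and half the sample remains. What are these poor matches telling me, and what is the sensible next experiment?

My best bet is a collision energy mismatch, since extra low-mass signal and missing long ions suggest overfragmentation, and 3+ ions are overrepresented (64% versus 31%). I'll check whose charge exceeds their count of Arg, Lys and His, because the spare proton promotes cleavage at low energy. Co-isolation comes next, then wrong sequences, which precursor accuracy cannot exclude.

First I'll sweep the predictor's energy against confident conventional ligands from these runs, separately by charge, and rescore all 40. I'll also check for co-isolated precursors and unspliced explanations, including Leu/Ile swaps and modifications.

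Then I'll run PRM on part of the remaining sample, with 1 m/z isolation and NCE around 20, 25 and 30, adding 12 and 16 for those overcharged precursors, whose optimum can be in the mid-teens. Recovery at lower energy implicates fragmentation, fragments that don't co-elute indicate interference, and persistent clean mismatches suggest wrong sequences.

The ten synthetics go to the best survivors, ideally heavy-labelled, so I can confirm co-elution and matching spectra at the same energy in the reserved sample.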